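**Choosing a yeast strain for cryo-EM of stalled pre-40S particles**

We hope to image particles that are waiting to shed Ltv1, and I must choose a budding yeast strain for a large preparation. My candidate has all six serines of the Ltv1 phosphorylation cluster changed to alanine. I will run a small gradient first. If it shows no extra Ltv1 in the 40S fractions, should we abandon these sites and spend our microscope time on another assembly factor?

**Best answer**

Keep the sites and change the candidate. Yeast Ltv1 with all six serines replaced is released normally, so it will not enrich the intermediate you want. Replacing just S336, S339 and S342 with alanine impairs release, slows growth and causes 20S pre-rRNA to accumulate. The additional substitutions hide the defect, possibly by weakening the protein's hold on the particle. A normal pilot with your current strain would therefore send you away from a useful way to stall assembly.

Make that triple and a few other partial combinations in one round, since subsets differ in their effects. Compare them with the full mutant, wild type and the deletion. Read growth after 3 days at 23 °C, blot 7–45% sucrose gradients for Ltv1, and probe RNA for 20S. For your purpose, rank the strains chiefly by how much Ltv1 stays in the 40S fractions.

Expect clear retention with S336A/S339A/S342A, and grow that strain for the large preparation unless another subset retains more.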